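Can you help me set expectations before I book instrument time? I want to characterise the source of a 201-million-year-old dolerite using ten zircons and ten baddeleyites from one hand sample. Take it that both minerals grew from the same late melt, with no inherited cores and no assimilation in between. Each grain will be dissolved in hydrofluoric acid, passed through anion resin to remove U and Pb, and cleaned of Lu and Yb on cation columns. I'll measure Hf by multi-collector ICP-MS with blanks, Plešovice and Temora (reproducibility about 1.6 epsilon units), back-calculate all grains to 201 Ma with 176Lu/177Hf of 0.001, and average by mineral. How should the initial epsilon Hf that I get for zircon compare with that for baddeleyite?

The two minerals should give the same initial epsilon Hf within your uncertainty. They inherited the same 176Hf/177Hf from the melt, and too little radiogenic Hf has accumulated since to separate them appreciably.

The one step that treats them unequally is the assumed 176Lu/177Hf, since zircon usually has a higher ratio than baddeleyite. The correction is tiny, though. Over 201 million years, only about 0.38% of the 176Lu decays, so a ratio of 0.001 adds about 0.000004 to 176Hf/177Hf, or 0.13 epsilon units. If the baddeleyite contained no Lu at all, you would overcorrect it by just that amount. If the zircon's true ratio were 0.003, you would undercorrect it by about 0.27 units. Together, those errors would put zircon roughly 0.4 units above baddeleyite.

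Taking your reproducibility of 1.6 as two standard deviations, each ten-grain mean will be good to roughly ±0.5 units, and their difference to roughly ±0.7. The bias fits within that and is far below the several units that would alter a source interpretation. To open a gap of 1.6 units, the minerals' average 176Lu/177Hf would have to differ by about 0.012, which would require exceptionally Lu-rich zircon.

Expect overlapping grain populations, with means probably within about 0.7 to 1 epsilon unit of each other. The fixed ratio is adequate at this age, and you can combine both minerals to characterise the source.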